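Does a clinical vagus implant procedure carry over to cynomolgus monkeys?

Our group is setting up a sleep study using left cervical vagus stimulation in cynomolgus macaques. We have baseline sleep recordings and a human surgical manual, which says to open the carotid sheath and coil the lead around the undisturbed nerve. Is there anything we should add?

Locate the sympathetic trunk and move it clear before coiling anything. In the related rhesus, it can touch or fuse with the vagus, so wrapping the undisturbed nerve may stimulate both. If you find fusion, split the shared epineurium under magnification, protecting the fascicles.

Then stimulate for 30 seconds at a time, at rising currents, with the monkey breathing spontaneously on propofol. In rhesus, breathing slows by over 20% and heart rate hardly moves. A faster heartbeat warrants checking for trapped trunk and reseating. The evidence is slim and may not transfer, so verify anatomy and responses in each animal.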